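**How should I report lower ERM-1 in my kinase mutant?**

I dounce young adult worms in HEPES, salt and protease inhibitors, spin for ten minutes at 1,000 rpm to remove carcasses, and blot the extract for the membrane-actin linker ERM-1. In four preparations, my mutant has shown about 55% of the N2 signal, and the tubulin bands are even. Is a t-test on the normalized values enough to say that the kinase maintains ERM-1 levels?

**Best answer**

Bands like yours come from whatever stays suspended after the spin. Your buffer has no detergent, so pieces of plasma membrane and their attached proteins can sink with the carcasses, even at that speed. If the mutation sends more ERM-1 down, the band can halve while the worms contain as much as ever. Tubulin won't correct that, and a t-test will only confirm that it happens reproducibly.

Treat the spin as a fractionation. The first and third steps below matter most.

1. Measure the total. Boil about 100 adults of each strain in 60 µl of lysis and sample buffer with SDS. Load about 25 worms' worth per lane without clearing.
2. Dounce matched animals in your usual buffer, save some input, and spin the rest immediately. Record the g-force, because rpm depends on the rotor.
3. Resuspend each pellet to the volume of its supernatant. Boil both in sample buffer and load equal volumes, since equal protein masses would distort the proportions.
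4. Quantify the pellet (P) and supernatant (S) bands. Check that their sum approximates the equivalent input, then calculate p = P/(P + S) for each strain.
5. If tubulin partitions alike in both strains, check that the mutant-to-N2 ratios obey supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_N2).

A lower total with unchanged p supports your claim. An undiminished total with higher p means redistribution, and you may find both effects together. There is little evidence on how the size of this bias varies among proteins, so measure p in your own independent preparations.

If p shifts, check that both strains were broken equally well, because intact tissue and aggregates also sediment. Then image ERM-1 against a membrane marker, since a stronger pellet band doesn't prove correct recruitment. To resolve smaller membranes, spin the supernatant successively faster, matching volumes and identifying fractions with compartment markers.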